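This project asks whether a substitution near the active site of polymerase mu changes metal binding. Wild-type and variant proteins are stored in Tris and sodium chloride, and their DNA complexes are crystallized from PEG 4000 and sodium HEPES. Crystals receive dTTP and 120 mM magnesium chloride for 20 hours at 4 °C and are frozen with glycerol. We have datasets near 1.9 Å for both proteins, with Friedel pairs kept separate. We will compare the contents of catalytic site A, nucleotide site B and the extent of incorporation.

Candidate ions will follow from the crystals' history. A calcium/magnesium mixture is the first model to test when crystals grow in concentrated calcium, which can persist as the majority at A despite exchange at B and substantial product. These crystals grow in PEG and sodium HEPES, and no other solution introduces calcium. We will therefore use standard modeling, with magnesium, sodium or vacancy as the possibilities.

First, we will refine the protein and DNA and calculate maps with the metals omitted. We will put magnesium wherever there is a peak with suitable ligands and leave unsupported positions empty.

Second, we will refine site A, site B and the reactant/product fractions as independent quantities. Incorporation accumulates over 20 hours, so it need not match metal occupancy at freezing. No site may exceed full occupancy, and metal B-factors will be held close to those of the coordinating atoms. Runs begun at high and low occupancy must agree before we use a value.

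Third, we will relax the coordination restraints. Oxygen distances around 2.1 Å will support keeping magnesium, while 2.3-2.5 Å will support sodium. Intermediate distances will be recorded as possibly mixed. This step carries the most weight for identity, because both ions have 10 electrons and scatter almost identically.

Fourth, routine validation will cover residual density, B-factors and anomalous maps. We expect no appreciable anomalous signal from either metal, but will cite its absence only if the same map reveals phosphorus or sulfur. In the absence of excess scattering, the assignments will be accepted without further modeling.

Finally, we will tabulate ion identity, coordination distances, rounded occupancies and product fraction for each protein. A difference between wild type and variant that is no larger than the spread among refinement runs will be reported as unresolved.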